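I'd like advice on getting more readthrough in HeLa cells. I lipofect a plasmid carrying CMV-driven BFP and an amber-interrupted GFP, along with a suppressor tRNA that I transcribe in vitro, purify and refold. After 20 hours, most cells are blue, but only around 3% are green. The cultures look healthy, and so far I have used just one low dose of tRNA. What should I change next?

Most people would start by raising the tRNA dose, and that is right here. A CMV cassette becomes a suspect when it shares a plasmid with a Pol III tRNA gene, where it can sharply reduce the number of responding cells while the marker looks healthy. You supply finished RNA, so your suppressor does not depend on Pol III transcription.

Keep the plasmid and its dose unchanged. Run a twofold tRNA dose series with a no-tRNA control, scaling the lipid accordingly. Choose the lowest dose at which the green percentage plateaus with good viability.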